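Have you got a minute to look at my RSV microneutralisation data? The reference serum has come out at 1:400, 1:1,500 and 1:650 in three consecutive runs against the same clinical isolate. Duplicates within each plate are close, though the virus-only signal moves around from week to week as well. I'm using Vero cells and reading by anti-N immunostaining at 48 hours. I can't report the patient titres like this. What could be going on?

My best bet is that the infectious virus dose varies between runs. Tight duplicates argue against pipetting, and the moving virus-only signal points to something affecting the whole run. Check whether the 1:1,500 run had the weakest virus-only signal, which would fit.

1. Virus input can drift because RSV loses infectivity readily. Use single-use aliquots of one stock, thaw quickly just before use and fix the serum incubation at one hour. Avoid holding virus overnight in the fridge or on ice, since many clinical isolates are less stable at 4°C than at 20°C. Back-titrate every run, aiming for about 100 TCID50 per well, or 50 to 150 foci if counting.

2. The cells may differ in susceptibility. Seed the same number the day before, around 20,000 per well, keep to a narrow passage range and test for mycoplasma.

3. The readout may be saturating, or foci merging by 48 hours. Fix antibody lots and development time, and if counting foci, add a methylcellulose overlay or read earlier.

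To separate these, run the reference against threefold lower, usual and threefold higher virus doses at two cell densities. See which moves the titre, and whether the virus-only signal plateaus.

Then accept runs only when the back-titration passes and the reference is within twofold of its established value. Normalising to the reference may rescue your existing titres, but confirm that by repeating several sera from each run. If they disagree, rerun the rest.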